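This guidance is for comparing ion conditions by hydrogen-deuterium exchange mass spectrometry (HDX-MS) with nickel-purified protein, especially transporters. Diluting one eluate into each buffer gives equal imidazole carryover, but its effects need not cancel. With detergent-solubilized human serotonin transporter in K+, samples containing imidazole take up more deuterium in several regions than samples without it. In Na+, there is no substantial difference. Carryover can therefore mimic or exaggerate a K+-induced increase, or mask protection. Neither replication nor a control in Na+ alone reveals this bias.

The affected regions are transmembrane segment 1b (TM1b), part of TM5 with extracellular loop 3, TM10, and TM12 with the C-terminal helix. Location alone does not identify an artifact, since K+ still raises uptake in loop 3 and the intracellular part of TM12 after dialysis.

Imidazole itself is the probable cause, although residual sodium or sample handling could contribute. Why only the K+ state responds is unknown.

For this kind of preparation, dialyze the protein into each target buffer before labeling, and attribute to the ion swap only the differences that persist. Dilution leaves substantial carryover. An eluate with 300 mM imidazole and 300 mM NaCl, diluted fourfold for equilibration and then 6.5-fold for labeling, contributes 75 mM of each during equilibration and about 12 mM during labeling.

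To assess existing data or justify dilution, dialyze one batch into each ion buffer and label it with and without pH-matched imidazole at the carryover level, alongside eluate diluted into each buffer. Use triplicates at two or three labeling times, and judge differences against your own replicate error. Within each ion, comparing diluted with dialyzed protein shows whether the preparation matters, and the add-back shows whether imidazole accounts for the difference.

The effect holds for partly purified serotonin transporter in dodecyl maltoside with cholesteryl hemisuccinate and lipids, in 300 mM KCl at pH 8.0 and 25 °C. For other proteins, additives, carryover levels, membrane environments or ligand-bound states, exchange the buffer anyway when that is cheap. Run the check first if exchange would mean repeating a large data set.

Simple dilution is reasonable where controls show no effect in any of the states being compared. The ligand-free transporter in Na+ is one such unaffected state. By default, remove imidazole before comparing ions.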